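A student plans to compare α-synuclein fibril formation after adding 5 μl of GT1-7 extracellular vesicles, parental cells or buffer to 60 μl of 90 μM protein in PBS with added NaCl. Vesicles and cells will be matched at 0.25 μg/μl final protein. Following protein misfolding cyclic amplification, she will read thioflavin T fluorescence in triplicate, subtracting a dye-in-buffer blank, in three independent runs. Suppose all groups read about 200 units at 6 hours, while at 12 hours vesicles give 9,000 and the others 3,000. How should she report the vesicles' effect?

The dye-in-buffer blank doesn't remove fluorescence contributed by vesicles or cells, and thioflavin T can bind membranes and other biological material, so it is fair to ask whether that explains the difference. It would need to supply about 6,000 extra units. Yet the same material was already present at 6 hours, when every group read about 200. Intrinsic fluorescence and dye binding should have been evident then, so they are far too small. The vesicles would have to become dramatically brighter by themselves only during the second six hours of treatment, which is unlikely. A delayed, steep rise is just what nucleated fibril growth produces, and it also appears in the buffer reactions.

Another consideration is that fluorescence isn't a direct measure of fibril mass. Fibrils formed with lipids can differ in dye binding, and during rapid growth a modest head start can create a large ratio at one time point. This limits the meaning of "threefold", but it doesn't undermine the evidence that vesicles promote aggregation.

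She should report that GT1-7 vesicles enhanced α-synuclein fibril formation under these amplification conditions, as measured by thioflavin T, whereas protein-matched parental cells did not. Suitable wording would be: "At 12 hours, reactions containing vesicles showed threefold higher blank-subtracted thioflavin T fluorescence than those containing cells or buffer (about 9,000 versus 3,000 units), while all groups remained near 200 units at 6 hours." She should show the three run means and state that the additions were matched by protein. The result is consistent with faster fibril formation, but these two time points don't establish a threefold rate, a particular lag time or a greater final yield.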